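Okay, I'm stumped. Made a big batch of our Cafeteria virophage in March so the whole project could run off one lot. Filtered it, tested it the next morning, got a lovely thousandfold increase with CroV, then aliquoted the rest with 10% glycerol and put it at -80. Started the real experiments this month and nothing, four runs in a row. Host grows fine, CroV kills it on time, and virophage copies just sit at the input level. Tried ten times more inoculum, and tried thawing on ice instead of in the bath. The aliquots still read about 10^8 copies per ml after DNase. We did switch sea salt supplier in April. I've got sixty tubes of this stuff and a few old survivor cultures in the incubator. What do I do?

My best bet is freezing, which may leave mavirus-like particles noninfectious, though glycerol's protection is uncertain. Your successful test came before the freezer, and DNase-resistant copies only show that capsids still protect the DNA. Next comes the new salt, which could affect the virophage while sparing the host and CroV. Glycerol carryover is less likely, but a tenfold larger inoculum would have made it worse.

Start a rescue today. Look for any unfrozen March filtrate or earlier lysate in the fridge. Also subculture the survivors, keeping the originals untouched, and qPCR their cells and supernatants. If yours is mavirus or a relative, they may carry integrated copies that CroV can reactivate. Infect a portion of each with CroV, using the old salt if you can get it, and sample at inoculation and daily through lysis. Filter any lysate showing a rise at 0.1 µm, or twice at 0.22 µm, to remove CroV, then amplify it on your usual host.

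With that live material, compare frozen and fresh virophage in old and new salt, in duplicate at matched copy numbers, alongside CroV-only controls. Add fresh virophage with your usual glycerol carryover. If only the frozen stock fails, storage is responsible. If both work only in old salt, switch back. If glycerol blocks the fresh material, wash the thawed stock on a 100 kDa centrifugal filter or dilute it further.

Should the survivors yield nothing, pool a few tubes, wash out the glycerol and try two or three blind passages with fresh host and CroV, since a tiny infectious fraction can hide beneath the input signal. Failing that, ask anyone you have shared the isolate with.

Keep the sixty tubes as qPCR controls, and sequence whatever you recover, since survivors can release other variants. Store new lots at 4 °C, aim to use them within two weeks, and track infectivity by endpoint dilution.

For a lasting source, freeze carrier cells, provided your virophage integrates and reactivates. Add it without CroV to a host lacking inducible virophages, passage for a week, clone by dilution and cryopreserve qPCR-positive clones. To recover it, thaw, expand and induce with CroV. Yields are low, so amplify once in unmodified host, with CroV at MOI 0.1 and virophage at 0.01 or less to avoid suppressing CroV. Take one vial through the whole recovery before trusting the archive.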